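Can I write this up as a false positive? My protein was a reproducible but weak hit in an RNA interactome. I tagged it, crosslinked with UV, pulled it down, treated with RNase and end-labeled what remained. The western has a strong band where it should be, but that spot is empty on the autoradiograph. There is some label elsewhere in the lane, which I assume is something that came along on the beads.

A false-positive verdict would treat two untested assumptions as facts: that the other band is a different protein, and that an empty spot means no binding. A rare form of your protein can run far from the rest and account for a weak hit. The main form may also bind RNA that crosslinks or labels badly.

Take a long anti-tag exposure of the very membrane you imaged and see whether anything sits under the label. Neither signal should occur in untagged cells, and the radioactivity should depend on UV. Then, using unsaturated images, calculate counts above background per unit of tag for each band individually. If there is no tag under the label, a partner remains plausible.

Even a good match does not yet justify the word "subpopulation." Proteases can make new species after lysis, in the no-UV sample too. Especially if yours runs fast, see whether letting lysate stand strengthens it, inhibitors weaken it or tagging the opposite end removes it. How often true minor binders occur is unknown, so let those checks decide your wording.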